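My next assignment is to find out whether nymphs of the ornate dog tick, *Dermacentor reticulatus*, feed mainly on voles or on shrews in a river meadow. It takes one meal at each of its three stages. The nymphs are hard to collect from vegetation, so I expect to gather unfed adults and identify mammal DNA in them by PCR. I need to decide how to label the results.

I cannot assume that each hit is the latest meal. In laboratory-reared, membrane-fed *Ixodes ricinus*, larval-host DNA turns up in some adults, though labs' results disagree. If my species behaves likewise, I could credit shrews with nymphs when they fed larvae.

I will test adults reared on different known blood at each stage, alongside controls never given the larval blood. Unless the larval host is absent and the nymphal host is commonly detected, my label for every meadow hit will be "larval or nymphal meal, stage unresolved."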